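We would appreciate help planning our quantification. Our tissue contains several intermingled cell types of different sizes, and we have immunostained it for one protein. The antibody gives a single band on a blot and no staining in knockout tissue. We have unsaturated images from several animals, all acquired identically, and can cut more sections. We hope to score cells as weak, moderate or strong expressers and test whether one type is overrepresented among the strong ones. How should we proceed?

Your most important step is to confirm the brightness order with an independent antibody. Your controls establish specificity, but two antibodies can mark exactly the same cells while one shows a cell type as faint and the other shows it as bright. Epitope masking by fixation or binding partners is a possible explanation. Such a bias would follow that cell type into every animal, surviving replication, normalization and percentile cutoffs.

1. Obtain an antibody raised in a different host, ideally against another part of the protein, and apply both to sections from several animals. Titrate each, stain with each alone to reveal competition, and exchange fluorophores to rule out channel effects.

2. Define cell boundaries with an unrelated marker. Record each cell's mean intensity minus background for both antibodies, calling these A and B.

3. For cells well above background, calculate d = log2(A/median A) − log2(B/median B), with medians from the same field.

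4. Graph d by cell type and size, basing confidence intervals on animals. If two types are separated by one unit, the antibodies differ twofold on their relative levels. Don't rely on a good overall correlation, which can conceal a discordant rare type.

5. Build your three categories from A and again from B, cross-tabulate the assignments, and test for overrepresentation with each. Accept the result if both point the same way and their discrepancy is small compared with the effect. This supports the ranking without proving a linear response.

6. If they conflict, resist averaging or choosing the stronger stain. Turn to endogenous tagging or mass spectrometry of sorted cells. Transcript counts help only indirectly. Meanwhile, name the antibody, describe labeling intensity, and say that detection could explain the difference.

These precautions rest on limited, mostly qualitative evidence and have not been formally validated. Step 4 will show whether the antibodies disagree in your tissue.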